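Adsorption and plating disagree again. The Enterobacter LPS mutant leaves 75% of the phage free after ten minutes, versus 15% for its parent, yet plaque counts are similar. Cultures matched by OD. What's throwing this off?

Probably nothing is throwing it off: your mutant most likely adsorbs the phage slowly, but well enough to make a plaque. Assuming first-order binding and equal cell numbers, your figures mean a six- to sevenfold lower adsorption rate. That matters over ten minutes, but in a lawn each phage has hours among densely packed cells. This would fit an altered LPS that binds less well, or LPS helping the phage reach a second receptor. If the mutant has lost O antigen, as main-chain core truncations do, it may also expose a protein receptor hidden in the parent, so similar counts don't prove that the missing sugars are dispensable there.

The quickest check is a time course. Use about 10^8 log-phase cells per ml at an MOI of 0.01 or less, alongside a cell-free control, and sample at 0, 3, 6, 10 and 15 minutes. Dilute each sample a hundredfold into cold medium, spin or filter immediately, and titre on the parent. A steady but shallower fall in log free phage supports slow adsorption. Stay within the latent period, since progeny will hide binding. Look at your existing plates too, as a change in plaque size or clarity can reveal a defect that counts miss.

If the curve doesn't fit, the next candidate is weak, reversible binding that comes apart during handling. Compare samples spun directly with samples diluted first, where extra free phage after dilution indicates release. Matching OD can also mislead, because LPS mutants often clump or change size, so check by microscopy and viable counts and adjust the density. Cell number alone is unlikely to explain a gap this large. Finally, if you adsorb in buffer but plate in rich agar, repeat in the plating medium with the same calcium and magnesium.

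I'd report this as reduced adsorption with unchanged efficiency of plating, and complement the mutation to confirm the cause. A liquid killing curve at low MOI makes a useful second readout, since slow binding usually delays clearing. If you want the remaining receptor, select fully resistant colonies from the LPS mutant and sequence a few. Delete any candidate in the parent too, since it may matter only in the mutant. To test core dependence in the parent, try a side-branch deletion, if your core type allows one, checking by silver stain that the O antigen ladder stays normal.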